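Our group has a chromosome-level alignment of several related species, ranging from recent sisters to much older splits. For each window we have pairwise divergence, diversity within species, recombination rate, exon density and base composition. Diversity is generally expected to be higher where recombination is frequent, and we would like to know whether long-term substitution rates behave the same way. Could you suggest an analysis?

Most people would correlate divergence with recombination over entire chromosomes, but that lets the ends dictate the answer. Where ends recombine heavily, a divergence excess of only a few percent can produce a positive, rising relationship while the interior has a negative, falling one. You cannot assume that excluding them would simply flatten the trend.

Work from Cov(d, X) ≈ Cov(ancestral diversity, X) + 2T·Cov(k, X), where d is divergence, X is recombination, T is split time and k is substitution rate. Your expectation about diversity concerns the first term. The second can take either sign, since biased gene conversion and positive selection raise it while purifying selection lowers it.

Provided your species broadly share recombination landscapes and gene positions, proceed as follows.

1. Overlay divergence profiles for increasingly distant pairs and see whether the ends bend further upward. Do not trim ends if the rapid divergence is somewhere else.
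2. Obtain two covariances per pair, one from all windows and one from those between 25% and 75% of the chromosome's length. This comparison matters most, so confirm the sign with other boundaries near the bend.
3. Fit each set against T to estimate 2·Cov(k, X). Avoid correlations, whose denominators grow with time.
4. Ask whether larger ancestral populations could produce the change. That is unlikely if it dwarfs the diversity–recombination covariances in your living species.
5. Substitute exon density for X, expecting a decline under constraint, and test whether it or GC content explains the recombination pattern.
6. Build intervals by drawing genomic blocks and applying each draw to every pair, because pairs crossing the same node are almost redundant.

Give both results. An interior covariance that sinks further below zero means slower substitution at higher recombination. This suggests purifying selection, although mutation rates may vary too and some gene conversion remains. Experience elsewhere is mixed, so check chromosome by chromosome.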